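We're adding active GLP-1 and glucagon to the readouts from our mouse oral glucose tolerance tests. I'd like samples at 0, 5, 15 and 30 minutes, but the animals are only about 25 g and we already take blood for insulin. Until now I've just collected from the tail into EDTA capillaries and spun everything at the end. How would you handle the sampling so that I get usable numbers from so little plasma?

Collect into DPP-4 inhibitor, chill immediately and use a small-volume multiplex assay. A 25 g mouse can spare roughly 180 µl, subject to your licence, so four 35 to 40 µl bleeds, insulin included, leave only 15 to 20 µl of plasma each.

1. Choose the assay first. Meso Scale Discovery multiplexes these three hormones, but check the sample volume and fasting sensitivity. You will probably be running single wells.
2. Prepare cold EDTA tubes with DPP-4 inhibitor (typically 10 µl per ml of blood) and aprotinin (500 KIU/ml), keeping the added volume small and constant.
3. Take the baseline before gavage and stagger mice by several minutes. Warm the tail and empty each capillary straight into its tube.
4. Spin within about 15 minutes at 2,000 g for 10 minutes at 4°C, then freeze at −80°C. Narrow tubes make the plasma easier to recover.
5. Pilot a few mice first, noting haemolysis, which lowers insulin readings.

If the volumes don't fit, use separate cohorts or repeat the test two weeks later, measuring GLP-1 at 0 and 5 minutes and glucagon at 0, 15 and 30.

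Active GLP-1 disappears within minutes in mice, and inhibitor in the tube cannot prevent degradation in the circulation. If it is undetectable, total GLP-1 is the better measure of secretion anyway.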